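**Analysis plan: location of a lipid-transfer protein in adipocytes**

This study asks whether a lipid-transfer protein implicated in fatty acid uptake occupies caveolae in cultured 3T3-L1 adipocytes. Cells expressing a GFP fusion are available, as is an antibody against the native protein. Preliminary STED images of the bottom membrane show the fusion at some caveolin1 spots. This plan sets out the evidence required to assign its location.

Caveolae and clathrin-coated structures are often immediate neighbors. At 40–60 nm resolution, a clathrin rim protein can therefore appear on roughly a fifth of caveolae and resemble a true subset partner. Coordinate randomization and uniform membrane controls both overlook this arrangement. We will therefore image clathrin in every sample and classify each caveola separately.

**Preparation.** Cells will be unroofed to remove internal signal, using 2% paraformaldehyde expelled through a 19-gauge needle, and postfixed in 4%. The bath will contain 70 mM KCl, 5 mM MgCl2, 3 mM EGTA and 30 mM HEPES at pH 7.4.

**Imaging.** Each coverslip will receive Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Depletion will be at 775, 775 and 592 nm, respectively. Parallel cavin1 and dynamin2 samples will calibrate the caveolar and clathrin-associated patterns.

**Primary analysis.** Occupancy is the proportion of caveolin1 spots with above-background candidate signal within 75 nm of the center. We will report it overall, and separately for caveolae within and beyond 125 nm of a clathrin edge. Because this division is unvalidated, we will repeat it at 100 and 150 nm.

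**Supporting analyses.** Clathrin structures will be scored with their rims. About 100 caveolae will be aligned and averaged to compare candidate and caveolin1 radial profiles. Single spots will also be reviewed, since averaging weakens signal restricted to a subset.

**Decision.** A caveolar assignment requires signal that follows caveolae, persists in the distant group, and exceeds chance and dynamin2. Overlap limited to the nearby group will be recorded as unproven. Endogenous staining will provide confirmation, and correlated platinum replica electron microscopy will resolve uncertain cases.

**Limits.** Conclusions will cover fixed bottom membranes and will not specify caveolar shape or neck versus bulb. Absence of signal will not rule out transient, sparse or loosely bound protein.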